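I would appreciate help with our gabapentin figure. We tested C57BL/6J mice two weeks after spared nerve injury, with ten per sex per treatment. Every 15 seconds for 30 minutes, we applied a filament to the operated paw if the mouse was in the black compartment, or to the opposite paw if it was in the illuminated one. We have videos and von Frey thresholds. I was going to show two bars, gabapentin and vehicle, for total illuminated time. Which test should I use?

Those two bars could make an effective drug look weak. If one sex never learns avoidance under vehicle, it offers nothing for gabapentin to reduce, and averaging it in roughly halves the effect. Females can fail where males succeed while their totals look alike. Evidence for this is sparse, so let your own controls decide.

1. Score percent time in light in six five-minute bins, plot every mouse, and calculate bin six minus bin one.
2. Examine vehicle males and vehicle females separately. Each should prefer the dark overall but increasingly leave it. Check the mean shift, its confidence interval and how many mice rise.
3. If either sex fails, display its data and label its drug effect inconclusive.
4. Fit a repeated-measures mixed model crossing treatment, sex and bin. Combine sexes only if both pass and respond similarly, since a nonsignificant interaction is weak reassurance.
5. Where controls pass, report the gabapentin-minus-vehicle difference in shift with its interval.
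6. Count crossings to assess sedation, and use your thresholds to assess sensory relief.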